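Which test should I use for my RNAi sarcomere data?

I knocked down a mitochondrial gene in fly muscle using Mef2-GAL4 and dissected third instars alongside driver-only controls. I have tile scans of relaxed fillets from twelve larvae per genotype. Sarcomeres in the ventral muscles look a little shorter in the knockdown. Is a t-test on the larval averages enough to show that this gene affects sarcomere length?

Numbers like yours come from animals that are still growing through the third instar, with sarcomeres lengthening as they go. A knockdown that merely stunts growth can therefore pass your t-test.

Return to the scans, stick to one muscle such as VL3, and add each fibre's full length to your spreadsheet. Pinning must have been consistent, since stretch raises both measurements. Graph sarcomere length against fibre length by genotype. The trend hasn't appeared consistently across labs, so see whether you have it.

Then, before testing, commit to a shared range of fibre lengths. Try 400–500 µm, moving it to wherever your groups overlap. Run your test on per-larva averages from that range, and say how many fibres you dropped. Check that the remaining lengths are balanced, and also fit `sarcomere_length ~ genotype + fibre_length + batch`. With little overlap, dissect better-matched animals.

A vanishing difference may be size alone, although matching can also conceal hypercontraction. If you suspect that, weigh larvae and present both analyses. Make sure neither group carries Tubby, which shortens sarcomeres, and assay crawling, since inactivity can lengthen them.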